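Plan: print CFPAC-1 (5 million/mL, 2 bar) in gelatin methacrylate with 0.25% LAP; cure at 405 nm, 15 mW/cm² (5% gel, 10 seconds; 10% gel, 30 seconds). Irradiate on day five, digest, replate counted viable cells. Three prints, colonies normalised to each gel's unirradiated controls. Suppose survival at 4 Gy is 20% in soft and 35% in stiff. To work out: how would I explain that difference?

The first question is whether fabrication could create the difference. Extrusion shears cells, and illuminated LAP produces radicals that attack cells as well as methacrylate groups. The stiff gel receives three times the light, 0.45 versus 0.15 J/cm², but both exposures are mild, and the radicals are gone long before day five. Early deaths also cancel, because counted viable cells are replated and compared with unirradiated cells from the same formulation. Selection would have to be severe and favour radioresistant cells to turn 20% into 35%, which is unlikely.

Digestion also does more than release cells. The denser gel may take longer to dissolve, adding enzyme exposure and time for repair before plating. General damage is covered by the matched plating efficiency, and a modest delay is unlikely to give a 1.75-fold survival advantage. The interval from irradiation to plating should simply be kept equal.

The gel itself could limit oxygen. The two survivals correspond to a dose-modifying factor of roughly 1.2 to 1.5, which partial hypoxia could supply. However, both gels are mostly water and pass oxygen at similar rates. At the starting cell density, oxygen should penetrate roughly a millimetre or two, so ordinary thin filaments under shallow medium should not differ enough. This would become important only in bulky or overgrown prints.

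The likeliest explanation is therefore a real increase in clonogenic radioresistance after five days in the stiffer, denser matrix. Plausible routes are integrin–FAK and YAP signalling that supports survival and repair, together with confinement altering cluster growth and cell-cycle distribution. Because polymer concentration changes ligand density and mesh size along with modulus, the result is best described as an effect of the stiff formulation. Cell-cycle profiles, γH2AX clearance and FAK or YAP inhibition would identify the route.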